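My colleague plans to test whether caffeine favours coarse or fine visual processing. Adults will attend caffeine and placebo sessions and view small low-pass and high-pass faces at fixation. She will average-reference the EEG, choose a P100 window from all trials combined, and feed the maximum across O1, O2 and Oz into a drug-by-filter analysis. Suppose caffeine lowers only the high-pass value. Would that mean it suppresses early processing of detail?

A claim of suppression could mistake a deeper negative wave for a smaller positive one. With these stimuli and this reference, high-pass faces can peak negatively at all three chosen electrodes. Their maximum would then not be a P100, and the interaction would compare unlike quantities. The all-trials average could look perfectly ordinary throughout.

Laboratories do not all find the same pattern, so she should examine her own four drug-by-filter waveforms separately at Oz, O1, O2, PO7 and PO8, through the N170. She should plan to score all four at PO7 and PO8 alone, confirming a positive peak in each. Any without one cannot supply a P100.

Reports also conflict on the relative latency and amplitude of the high-pass P100, so neither should guide peak selection. One window must contain all four peaks, starting at 60 to 140 ms and stretching further for all if required.

I recommend revising the plan this way, and concluding that caffeine reduces the high-pass P100 only if the reduction holds for verified positive peaks.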